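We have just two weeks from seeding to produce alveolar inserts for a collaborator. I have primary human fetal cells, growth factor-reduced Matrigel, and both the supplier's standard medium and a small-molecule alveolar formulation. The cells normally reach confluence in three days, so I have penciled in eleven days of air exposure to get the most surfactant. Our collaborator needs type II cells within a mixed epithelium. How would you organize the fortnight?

Split it into seven days submerged and seven in air. Air helps the epithelium mature, but type II numbers build better under medium, and that buildup follows formation of the initial type I-like sheet. Eleven days of air would come at the expense of the cells your collaborator needs.

Seed coated inserts at 50,000–60,000 cells/cm². Choose the small-molecule formulation, checking that it contains CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. In standard medium these cells can turn spindle-shaped within a week, even when submerged. Feed every two to three days, keep the upper chamber filled past confluence, and empty it on day 7. Deliver on day 14.

Stain spares on days 3, 7, and 14, using HTII-280 for type II cells and HTI-56 for type I. Report HTII-280+ cells both per area and as a percentage of nuclei. This check matters because the timings have had little independent testing.

If the deadline relaxes, allow fourteen days submerged, followed by seven to fourteen in air.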